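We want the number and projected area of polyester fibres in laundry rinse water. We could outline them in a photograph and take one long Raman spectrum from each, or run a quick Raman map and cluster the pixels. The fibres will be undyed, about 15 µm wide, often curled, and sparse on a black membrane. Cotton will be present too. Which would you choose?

People usually worry about dyes swamping textile spectra, which won't arise with undyed fibres.

The important difference is that your second option makes shape depend on signal quality. When readings deteriorate near a boundary, the doubtful ones are left out and the object is whittled down. The narrower it is, the more of it is at risk, and a few failed readings can cut it in two.

A fibre is close to an edge everywhere. I would expect the map to understate polyester area, while the count could go either way as some fibres disappear and others become dotted lines. That is an extrapolation from plastic fragments, where fast maps can underestimate number and especially area, and even there laboratories report mixed results.

Choose the photograph for geometry and the long spectrum for identity. Clamp the membrane flat, use darkfield, and tune a local threshold against several images marked by hand, checking missed fibres and false detections separately. Keep the loading light, since crossing fibres merge. Collect about 20 s from the middle of each fibre, making sure that the point lies on material, because the geometric centre of a curl may be bare membrane. Test several positions on a few, then count the library-confirmed polyester and sum its optical area. To settle the matter for your fibres, overlay a quick map on one field, rejoin the broken stretches, and compare the two areas.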